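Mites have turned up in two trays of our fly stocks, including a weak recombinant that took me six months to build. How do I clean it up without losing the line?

Rapid serial transfer of adults is the safest way to rescue it, because flies can be moved on faster than mites breed. Keep every old vial of the recombinant in quarantine until a clean copy is breeding.

1. Isolate both trays today, away from other stocks, standing the vials on mite paper or over soapy water. Wipe shelves, pads and tools with 70% ethanol, and freeze waste before disposal.
2. Look at the mites under the microscope. Slow, pale ones with long bristles are usually food mites, which overrun weak cultures. Small brownish ones clinging to flies suggest Histiostoma, which travels with transfers and makes inspection essential.
3. Pick mite-free adults under brief CO2 and put them on fresh food with a little yeast and a tight, dense plug. Make two copies if you can spare about five females and a few males for each. Otherwise keep them together.
4. Transfer them every day or two, four or five times, at 22 to 25 degrees. Keep all the vials, since the later ones are likeliest to be clean and the earlier ones are insurance.
5. Move the offspring as soon as they emerge, inspect them and repeat. Release the line after two clean generations, checking aged vials around the pupal cases, where mites and their eggs collect.

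If mites persist, collect embryos, dechorionate them for about two minutes in 50% household bleach, rinse well and place them on fresh food. If the line lays too poorly for that, wash wandering larvae or brush pupae clean in water, and inspect each before transfer.

Should numbers fall dangerously, cross any surviving males to clean balancer virgins. Males don't recombine, so your chromosome stays intact and can be recovered by its markers or PCR. With six months invested, I'd set up that cross now anyway.

Replace the other affected stocks where you can, check neighbouring trays weekly, and discard routine cultures before they are a month old.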